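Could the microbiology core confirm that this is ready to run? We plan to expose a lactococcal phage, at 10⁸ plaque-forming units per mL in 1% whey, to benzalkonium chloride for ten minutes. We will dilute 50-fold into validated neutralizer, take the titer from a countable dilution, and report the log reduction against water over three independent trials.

Thanks for the details. You are reading lost plaques as lost individuals, which is safe only if the treatment doesn't herd survivors into groups that each score once. With polymeric biguanide (PHMB), that is a real problem. It can clump intact phages and inflate the apparent kill despite a validated neutralizer, so we would compare several times and dilutions for erratic titers before reporting anything.

Your active ingredient, however, is benzalkonium chloride. It gives consistent inactivation curves with lactococcal phages, and the ordinary calculation is adequate for it. Go ahead as written. Multiply plaques by 50, divide by the volume plated and the dilution, and report log₁₀(control titer ÷ treated titer) for each trial.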